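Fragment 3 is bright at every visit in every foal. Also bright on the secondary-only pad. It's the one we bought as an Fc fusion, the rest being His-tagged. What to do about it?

Your secondary is almost certainly binding the Fc tag, since that pad has no foal serum on it. Anti-horse IgG can cross-react with human, mouse or rabbit Fc, and protein A or G will bind it directly. I'd replace fragment 3 with a His-tagged version, ideally from the same expression host. That also removes any binding of foal antibodies to the tag.

To confirm it, check the Fc species and subclass on the datasheet, then print the matching Fc alone, or an unrelated fusion carrying it, beside fragment 3 at a similar molar concentration. Run one pad with secondary only and one with buffer only. If both proteins light up only with secondary, it's the tag. If fragment 3 glows with buffer alone, which is much less likely, the preparation is fluorescent and needs a buffer exchange or a new lot.

If you need to keep this protein, use an anti-horse secondary cross-adsorbed against the tag's species. As a stopgap, preincubate your diluted secondary for 30 to 60 minutes with purified IgG from that species, starting around 50 to 100 micrograms per ml. Check that the secondary-only signal disappears while a positive horse serum still detects the other fragments. Keep the Fc-only spot to catch foals that recognise the tag.

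Neither approach will work if the Fc is equine. In that case, if there is no His version, look for a protease site in the linker, cleave it, and remove the Fc and uncut protein with protein G.

For now, report fragment 3 as uninterpretable and carry on analysing the others. I wouldn't subtract the secondary-only value, because a background that bright can swamp a real response, especially near saturation. Try the fix on a few sera before repeating the series, and include a presuckle sample if you have one, since it contains almost no IgG and makes an excellent negative.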